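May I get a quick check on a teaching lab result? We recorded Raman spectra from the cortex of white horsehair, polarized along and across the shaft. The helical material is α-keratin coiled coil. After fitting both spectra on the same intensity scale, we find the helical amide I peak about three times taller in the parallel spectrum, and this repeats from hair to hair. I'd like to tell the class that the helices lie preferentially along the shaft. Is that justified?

Yes, go ahead. Amide I can conceal alignment when α- and 3₁-helices coexist and their opposite polarizations cancel, leaving a peak that looks isotropic. Your helices are α-type and the peak is strongly polarized, so that concern does not apply and you need no additional bands. Have the class calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the fitted heights and report the spread between hairs. A threefold ratio gives +0.5, and the positive sign is just what α-helices running along the shaft should produce.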